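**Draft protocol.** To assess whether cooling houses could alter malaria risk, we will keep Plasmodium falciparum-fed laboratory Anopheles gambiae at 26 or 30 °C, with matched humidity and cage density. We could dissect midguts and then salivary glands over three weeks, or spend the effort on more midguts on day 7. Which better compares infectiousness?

**Comments.** The second option measures potential in place of performance, and potential can outlast the ability to deliver. Stored algae, for example, can give healthy fluorescence readings without measurable photosynthetic electron flow. Oocysts would likewise overrate the hot group, understating any rise in infectiousness with cooling.

Take the first option, because heat harms established infections too. Conversion from oocysts to gland sporozoites, normally near 100%, falls away above 28 °C to roughly 14% at 30 °C, on limited evidence.

1. Record oocyst prevalence at both temperatures.
2. Examine 10–60 mosquitoes' glands daily until prevalence flattens.
3. Divide that plateau by oocyst prevalence, reporting each temperature's conversion apart from its development speed.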